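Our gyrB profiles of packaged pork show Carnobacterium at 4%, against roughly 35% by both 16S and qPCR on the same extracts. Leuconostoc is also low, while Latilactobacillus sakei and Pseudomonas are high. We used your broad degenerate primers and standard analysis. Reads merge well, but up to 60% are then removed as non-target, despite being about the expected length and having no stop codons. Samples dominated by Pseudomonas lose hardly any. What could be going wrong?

The discarded reads are most likely parE, the topoisomerase IV paralogue of gyrB, and should be counted. Broad degenerate gyrB primers amplify it in Firmicutes, giving a product of similar length with an intact reading frame. Carnobacterium and Leuconostoc yield mostly parE, so the filter cuts their counts severalfold. That inflates the shares of L. sakei, which yields mostly gyrB, and Pseudomonas, which yields only gyrB. The agreement between 16S and qPCR on the same extracts argues against poor lysis.

The other real possibility is that these are true gyrB reads that your filter rejects because its references are too sparse or its identity cutoff too strict. To tell the two apart, take the 20 or so most abundant discarded variants and search them against complete genomes with BLASTn and BLASTx. Annotations sometimes confuse the two genes, so check the location as well: gyrB usually lies beside gyrA near the replication origin, and parE beside parC.

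If they are gyrB, add references for the missing species and rerun. If they are parE, build a database containing both genes, labelled separately, and reclassify everything from before the non-target filter. This should recover the missing taxa without resequencing. Calculate each species' abundance as (its gyrB reads + its parE reads) / (all gyrB and parE reads in the sample). Do not halve counts for species yielding both, since parE largely makes up for their weak gyrB amplification. The split can vary with primers and PCR conditions, so compare the results with your qPCR before trusting the proportions.

If the discarded reads do not belong to the missing genera, look for mismatches between their gyrB and the primers, especially near the 3′ ends. Reanalysis cannot recover taxa in which neither gene amplifies well. Adding matching primer variants is the fix, tested on single isolates and a DNA mock community of your four taxa. Include that mock in future runs too.

For the present dataset, I would treat the summed abundances as semiquantitative. Leuconostoc may still read low, so where they disagree with 16S, take genus abundances from 16S, backed by qPCR, and use gyrB and parE to resolve species within each genus. Keep the genes separate when counting lineages, because one strain can produce a variant of each.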